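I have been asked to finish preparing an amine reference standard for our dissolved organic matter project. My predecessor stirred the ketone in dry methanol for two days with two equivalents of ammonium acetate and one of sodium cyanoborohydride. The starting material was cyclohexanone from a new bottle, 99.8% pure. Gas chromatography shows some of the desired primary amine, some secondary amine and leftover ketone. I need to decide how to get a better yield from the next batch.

My instinct is to use more ammonium acetate. Is there a reason to hold back? I remember that when natural organic matter is labeled with these reagents, a large excess of both can lower nitrogen incorporation. In those mixtures, poor labeling does not tell me which way to move the dose, and I would have to bracket it.

This flask, however, contains one pure ketone and no natural organic matter. Its chemistry is well understood, and the chromatogram shows me directly where the material went. The secondary amine forms because the product competes with ammonia for the remaining ketone. A larger supply of ammonia is the standard remedy, and it also favors the imine that gets reduced.

I will therefore use the ordinary preparation, with ten equivalents of ammonium acetate per ketone and one of fresh cyanoborohydride. I will follow the disappearance of ketone by gas chromatography and do the workup in the fume hood, since acid can release hydrogen cyanide. Then I will purify the amine and confirm its identity.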